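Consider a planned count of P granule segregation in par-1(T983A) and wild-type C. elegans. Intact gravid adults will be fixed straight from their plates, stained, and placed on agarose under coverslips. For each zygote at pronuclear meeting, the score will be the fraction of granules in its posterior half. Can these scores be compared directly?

A score reflects the embryo's history until development stops. In live mounts, that history includes the slide, where this mutant can give variable results, maybe through compression and maybe through premature removal from the uterus. Either route requires a living embryo outside its mother. Here, fixation stops development in the uterus, before any coverslip arrives, so neither route can influence polarization. It follows that comparing early and late mounts would add nothing. Mount as usual, divide posterior granules by total granules at pronuclear meeting, and compare the genotypes directly.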